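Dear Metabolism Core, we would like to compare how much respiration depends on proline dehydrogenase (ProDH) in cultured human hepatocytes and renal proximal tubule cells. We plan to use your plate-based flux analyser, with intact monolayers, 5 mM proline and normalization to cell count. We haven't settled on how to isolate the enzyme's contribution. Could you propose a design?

Thank you for the outline. The usual approach is to add an inhibitor and measure what disappears, which asks one compound to perform equally well in two kinds of cell. If it works less well in one, that cell will seem to depend less on the target, even when the true dependence is identical.

Your tubule cells are where we would most suspect an underestimate. In isolated mouse mitochondria, the ProDH inhibitor S-5-oxo at 10 mM lowers proline-driven respiration from liver and leaves that from kidney practically intact. Tetrahydro-2-furoic acid (THFA) inhibits both. With the cause unknown, we can't say whether intact human cells will follow suit, but if they do, you could wrongly describe ProDH dependence as specific to hepatocytes.

We suggest starting with THFA at 2, 5 and 10 mM, in pH-matched medium with constant proline. Those doses come from mitochondrial work, so treat the first plate as a pilot. Alongside it, we would assay ProDH directly in permeabilized material from each cell type, including S-5-oxo at the same doses if you wish to compare them. That should show which compound inhibits each sample's enzyme, although it won't establish entry into intact cells. Until inhibition is verified in your cells, report any unresponsive wells as inconclusive about ProDH.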